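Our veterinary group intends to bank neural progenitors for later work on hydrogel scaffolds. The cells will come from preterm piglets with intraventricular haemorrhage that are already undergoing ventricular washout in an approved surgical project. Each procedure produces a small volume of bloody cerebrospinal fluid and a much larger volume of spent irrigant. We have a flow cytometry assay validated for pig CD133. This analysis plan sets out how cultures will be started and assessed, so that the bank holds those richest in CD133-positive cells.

Candidate bank cultures will be started solely from fluid withdrawn before irrigation. Harvesting the whole washout looks more productive, but volume is a poor guide to purity. With human preterm material, irrigant tends to give less than half as high a CD133-positive proportion, despite expansion. That knowledge is sparse and may not transfer to pigs, so we will test it before banking.

For every piglet, the opening aspirate and the irrigant will be labelled separately and pelleted at 370 × g for 10 minutes. They will be grown apart on poly-L-ornithine/laminin in identical neural stem cell medium, fed at 24–48 hours and passaged at 12,000 cells/cm². A small aspirate pellet will never be topped up with irrigant cells.

At passage 3, we will calculate aspirate minus irrigant CD133 percentage within each animal, and report the mean difference with its confidence interval. Cell yield and failed cultures will be recorded separately. Unless this check contradicts our choice, we will bank aspirate cultures that express SOX2 and nestin and lack CD45.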